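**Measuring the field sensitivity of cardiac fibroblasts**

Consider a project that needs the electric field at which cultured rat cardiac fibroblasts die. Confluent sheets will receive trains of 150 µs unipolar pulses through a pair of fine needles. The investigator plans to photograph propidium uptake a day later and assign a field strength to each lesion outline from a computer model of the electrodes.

Two effects known from a mouse colon carcinoma line should shape this design. Lethal unipolar trains with pulses of at least 100 µs generate abundant gas at a fine cathode, which the model ignores. Stained lesions also reach their greatest size after 2–4 hours and may then recede, so a day-old outline can overstate the threshold. Neither effect is established for fibroblasts, and findings vary among laboratories, so both need checking here.

Begin with hollow stainless steel electrodes, a 1.2-mm cathode and a 0.5-mm anode, on 2.2-mm centers. Model this pair at 1 V. Apply 75 µM propidium at 2–4 hours and measure from the anode center to the outline, perpendicular to the electrode axis. The threshold equals the modeled field there times the applied voltage.

In a pilot, observe both cathode sizes during the highest-charge train, and stain separate wells early and at 24 hours, with unpulsed controls. If fibroblast lesions enlarge overnight, stain later. Otherwise, retain the early time, adding an independent viability assay if they recede.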